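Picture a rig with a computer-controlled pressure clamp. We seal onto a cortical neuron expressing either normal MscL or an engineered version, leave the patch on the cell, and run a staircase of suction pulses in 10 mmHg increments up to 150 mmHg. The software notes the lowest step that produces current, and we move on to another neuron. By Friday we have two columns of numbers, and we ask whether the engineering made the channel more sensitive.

Now, those columns may agree even if the channels differ. The clamp controls pressure beautifully, but the channel feels membrane tension, and in a fresh patch the cytoskeleton probably resists the stretch. What you often get at first is a sputter of small events. We call that a partial response, and it says little about which variant you have.

So run the staircase again on the same patch. Start with about ten passes, with fixed timing and rests. You are waiting for several full responses, the big, smooth currents that snap shut when suction ends. That is where a sensitizing mutation shows itself.

Hide the labels and pressures, classify each pass by its waveform, and throw out any that never return to baseline. Then compare one mean full threshold per neuron. If a patch only ever sputters, count it as unconverted, and never let its number fill the gap.

Support for this is narrow and comes from manual suction, so graph threshold against pass number on your own rig and look for a plateau.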